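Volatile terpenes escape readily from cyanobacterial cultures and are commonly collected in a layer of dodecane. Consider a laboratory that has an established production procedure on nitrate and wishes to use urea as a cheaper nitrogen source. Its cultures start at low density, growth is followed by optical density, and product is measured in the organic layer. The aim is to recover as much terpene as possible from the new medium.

Most workers would add the dodecane at inoculation so that no vapor is lost. However, solvent tolerance can change with the medium, and an overlay that is almost harmless on nitrate may inhibit a sparse population on urea. The early product saved is probably slight, whereas the growth lost reduces later output.

For sensitive cultures, allow about 72 hours of growth, then add 20% (v/v) dodecane and leave it in place. This lessens the damage, although yields may still reach only about half those on nitrate. The interval is provisional, since its support comes from a single strain and solvent.

Whenever the medium, strain or starting density changes, test immediate, delayed and omitted overlays in triplicate. Include nitrate controls at 2 mM for every 1 mM urea. Express each overlaid culture's growth as a fraction of its overlay-free counterpart's to isolate the solvent effect. Persistent inhibition calls for later addition or a heavier inoculum. Select the schedule that recovers the most product per culture volume, because yield per cell can conceal missing biomass.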